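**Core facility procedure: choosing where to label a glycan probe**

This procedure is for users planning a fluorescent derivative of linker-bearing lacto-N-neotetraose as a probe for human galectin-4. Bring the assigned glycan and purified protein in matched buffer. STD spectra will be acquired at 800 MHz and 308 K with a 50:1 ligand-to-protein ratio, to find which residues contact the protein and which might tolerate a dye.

1. Never choose a dye site from absent STD alone. Galectin-4 broadens this glycan's internal galactose until no STD can be measured, so a normalized map makes it look free for modification.
2. Collect 1D proton traces of the free glycan and the 50:1 sample at identical field, temperature and buffer composition, so that changes can be attributed to galectin-4.
3. Remove the T1ρ filter for both traces, as it would hide wide lines.
4. Stack the traces. Where specific resonances widen markedly or vanish with protein, reject the whole percentage map, because its scale leaves those resonances out.
5. As a working alternative, tag those protons "probably involved" and give clear STD a separate tag. This keeps both kinds of evidence, and it suggests, without proving, that both galactoses take part.
6. Tag resonances that are wide in the free glycan, such as those of the glucose beside the linker, "undetermined". That width is present without binding.
7. Keep both galactoses off the list of residues presumed free of contact.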